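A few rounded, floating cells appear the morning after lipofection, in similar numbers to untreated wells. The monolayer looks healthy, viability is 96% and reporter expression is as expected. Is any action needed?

No action is needed. A few rounded, floating cells are normal in any adherent culture, usually from division or routine turnover, and your untreated wells show the same thing. With 96% viability and the expected reporter expression, the transfection has gone well, so carry on as planned.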